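Swapping two dyes between peptide building blocks can change how well they seem to mix in fibers. Each dye probably disturbs each peptide differently, so the bias doesn't cancel.

Similarly, a capture tag built into a probe for finding a small molecule's RNA targets can collect enough unrelated RNA to hide the target, probably through weak binding. In both cases the label joins in.

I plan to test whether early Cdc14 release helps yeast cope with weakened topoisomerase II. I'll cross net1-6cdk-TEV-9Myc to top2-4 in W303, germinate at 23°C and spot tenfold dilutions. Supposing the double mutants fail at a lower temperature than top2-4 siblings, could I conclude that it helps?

Again, a decorated molecule represents a bare one, and decorations can make or break contacts. Myc corresponds to the dye or capture tag, and mutant Net1 to its carrier. I might blame the phosphosites for sickness that requires the tag, although with top2-4 that's only a suspicion.

So I couldn't conclude it yet. For unknown reasons, the tagged allele reportedly aggravates mitotic exit mutants that the untagged allele suppresses. Tagged wild-type Net1 won't cancel the bias, since it may arise only on the mutant. Nor can I attach my tag afterwards, as the RNA chemists do. Before crossing, I'll move just the substitutions scarlessly into native NET1, then sequence the whole gene through its own stop codon.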